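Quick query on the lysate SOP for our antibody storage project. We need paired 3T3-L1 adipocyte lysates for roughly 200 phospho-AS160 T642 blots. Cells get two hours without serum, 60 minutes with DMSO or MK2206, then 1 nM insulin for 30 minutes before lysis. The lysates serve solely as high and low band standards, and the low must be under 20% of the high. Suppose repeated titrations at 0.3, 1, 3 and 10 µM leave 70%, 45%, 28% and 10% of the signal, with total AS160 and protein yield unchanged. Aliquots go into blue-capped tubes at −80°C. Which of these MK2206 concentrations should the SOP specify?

Our limit is 20%, and the titration leaves 28% at 3 µM and 10% at 10 µM. Only the top dose passes, with a twofold margin, and the titrations have been repeated. What we need to settle is whether anything accompanying that dose spoils the lysate as a band standard.

At 10 µM, MK2206 may affect things besides Akt, including glucose transport and other signalling. That would matter if we were attributing a biological response to Akt, but we only need less phosphorylated T642 in an otherwise comparable sample. Toxicity over the 90 minutes of exposure could lower the band through cell loss or degradation, yet unchanged protein yield and total AS160 argue against both. Inhibitor carried into the lysate has no plausible way of altering antibody binding after denaturation, electrophoresis and transfer.

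DMSO can nudge signalling, but the high standard receives it too. Serum withdrawal lowers basal phosphorylation, and 1 nM insulin may be submaximal, but both were part of the conditions that produced these ratios. We have no reason to disturb them, or to interpolate an untested dose closer to the cutoff.

Storage could matter over 200 blots, because a fading phosphoepitope would resemble a failing antibody. Keeping aliquots at −80°C is the normal answer to that, and the inhibitor concentration doesn't change it. The cap colour has no bearing on the sample.

Specify 10 µM MK2206. It is the only tested concentration that meets the requirement, leaving about 10% of the high signal with total AS160 and yield intact. I'm confident it suits these standards, and the rest of the SOP can stay as written.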